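Seeing well-fed Syrian hamsters stay active through weeks of cold and short days, a hasty observer might decide that these conditions do nothing for hibernation. Add a gradual food shortage, however, and cold-acclimated animals soon become torpid. An influence can stay hidden until a second challenge accompanies it.

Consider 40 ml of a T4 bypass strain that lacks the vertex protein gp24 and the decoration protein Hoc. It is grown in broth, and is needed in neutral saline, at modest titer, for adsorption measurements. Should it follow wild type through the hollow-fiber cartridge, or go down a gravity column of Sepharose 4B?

Hoc's reputation for contributing little to stability also rests on a limited set of conditions, and such verdicts can fail when challenges combine. Here the altered vertices correspond to the cold, and pumped flow to the shortage, although only the logic is shared. T4 without both proteins can lose infectivity in hollow fibers even below 0.7 bar, perhaps because Hoc supports the head mechanically. Wild-type recovery would overstate its yield.

Take the column. Equilibrate it in the final saline, divide the lysate among runs, and collect the void-volume peak, checking that the diluted stock meets the assay's needs. Reserve the cartridge until repeated small trials alongside wild type show adequate recovery of infectious phage, counted as titer multiplied by volume.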